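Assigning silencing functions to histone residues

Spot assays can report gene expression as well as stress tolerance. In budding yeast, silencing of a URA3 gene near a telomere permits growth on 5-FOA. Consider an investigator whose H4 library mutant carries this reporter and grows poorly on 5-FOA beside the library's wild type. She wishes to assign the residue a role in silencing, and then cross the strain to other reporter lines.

The plate describes the whole strain, including any unnoticed changes. Library stocks can become diploid yet mate normally, giving triploids whose spores often die. Before any cross, therefore, compare DNA content with haploid and diploid references by flow cytometry.

Haploidy alone does not exclude secondary mutations, and even a pronounced defect may fade or intensify upon reconstruction. Integrate the allele into a fresh haploid, remove the second H3-H4 locus by crossing, and assay several independent isolates beside an identically constructed wild type. The residue earns its assignment when the defect reappears and is inherited with the allele.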